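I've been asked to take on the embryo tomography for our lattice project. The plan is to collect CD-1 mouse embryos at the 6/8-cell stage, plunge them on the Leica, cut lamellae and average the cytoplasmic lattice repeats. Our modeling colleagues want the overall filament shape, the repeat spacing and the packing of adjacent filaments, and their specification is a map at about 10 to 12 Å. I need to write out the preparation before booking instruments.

My first question is whether the ordinary whole-embryo preparation will limit me. It would if I needed a great many particles for higher resolution. Then I would separate the blastomeres, drop to 2.33% each of DMSO and ethylene glycol, and let the mill run automatically. That route gives more lamellae per embryo and better contrast. The smaller dose may well contribute to the contrast, though hardware and milling might explain much of it.

But the specification is 10 to 12 Å. Intact embryos frozen at 7.5% each and milled by hand already deliver lattice architecture at about 10 Å. Shape, spacing and packing all fall within that, so digestion and dissociation would add handling without answering anything further. Nor should I borrow the single-cell dose for a whole embryo, which is a much thicker object to vitrify.

That leaves me with the familiar sequence.

1. I'll prepare four KSOM solutions, containing 1.75%, 2.33%, 3.5% and 7.5% of each cryoprotectant.
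2. I'll move the intact embryos through them in that order, for 3, 3, 6 and 3 minutes respectively, with the plunger ready before the last bath.
3. I'll transfer them to gold grids, keep them apart, blot and plunge.
4. I'll mill manually, allowing enough instrument time for attended work.
5. I'll inspect the lamellae for crystalline ice and collect tilt series from vitreous cytoplasm containing lattices.
6. I'll pick and average the repeats, estimating resolution from independently refined half sets.
7. I'll place the average back into the tomograms to measure how neighboring filaments pack, and send those coordinates along with the map.

The main practical cost is my time at the FIB, and that is reasonable for this target. I'm booking manual milling sessions and freezing the embryos whole at 7.5% each.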